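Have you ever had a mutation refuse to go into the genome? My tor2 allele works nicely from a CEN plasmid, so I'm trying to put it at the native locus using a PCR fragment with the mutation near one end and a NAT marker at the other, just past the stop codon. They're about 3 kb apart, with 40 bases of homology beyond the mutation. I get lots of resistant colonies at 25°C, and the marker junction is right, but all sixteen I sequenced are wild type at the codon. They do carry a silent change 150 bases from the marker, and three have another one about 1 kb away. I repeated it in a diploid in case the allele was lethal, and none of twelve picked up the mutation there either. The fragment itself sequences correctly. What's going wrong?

The likeliest problem is that recombination is happening between the mutation and the marker. The cell has 3 kb of homology in which to cross over before reaching your codon, and only 40 bases beyond it. Your silent changes show this nicely, falling from sixteen of sixteen at 150 bases to three at 1 kb. The diploid result argues against lethality.

I'd remove the competing homology. In the diploid, replace one copy of the region from just before the codon through the stop with URA3. Then transform with your fragment, extended to give 300 to 500 bases of homology upstream of the deletion. Select on NAT at 25°C and look for Ura-minus colonies, which should nearly all carry the mutation. Sequence across the whole replacement, then dissect at 25°C.

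If you have Cas9 working, cutting within about 20 bases of the codon is quicker. Use a short donor carrying the mutation and a silent change that destroys the guide site. URA3 pop-in/pop-out is another good route to an unmarked allele, though you'll need to screen the 5-FOA survivors.

Simply extending your present fragment 500 to 1,000 bases beyond the mutation will help, but expect plenty of wild types still. If the allele is heat sensitive, first replica plate your existing haploid transformants to 37°C, since a few hundred colonies might include the one you want.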